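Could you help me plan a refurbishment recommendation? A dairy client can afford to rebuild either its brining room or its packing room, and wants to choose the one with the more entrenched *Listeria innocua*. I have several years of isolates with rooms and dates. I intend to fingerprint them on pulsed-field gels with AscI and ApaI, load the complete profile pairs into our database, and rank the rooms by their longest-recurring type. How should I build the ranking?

The words "complete profile pairs" matter most here. Some dairy *L. innocua*, including dominant types that return for years, type well with AscI yet give no usable ApaI pattern. Your database would omit them, and the worse room could look like the better one.

Before ranking, sort ApaI failures by AscI type and by run. When failures follow a type, the odds favour something about the strain over a chance mishap. Make fresh, thoroughly washed plugs of a few, and digest them with each enzyme beside a control known to cut with ApaI. Should the control fail, fix the procedure and repeat. Should everything cut, use both enzymes on fresh plugs.

If only the suspects resist ApaI again, I would begin by typing the whole collection by AscI. Label them "ApaI non-typeable", without taking the label as proof of identity.

Then calculate each type's first-to-last span per room, with and without these isolates. Reintroduction also causes recurrence, so review what enters each room. Base the recommendation on the ranking that includes every good AscI pattern.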